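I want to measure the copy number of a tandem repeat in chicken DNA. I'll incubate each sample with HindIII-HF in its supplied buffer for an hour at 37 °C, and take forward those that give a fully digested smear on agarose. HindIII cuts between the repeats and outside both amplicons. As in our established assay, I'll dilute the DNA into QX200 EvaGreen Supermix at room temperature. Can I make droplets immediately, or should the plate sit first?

You can make them immediately. Waiting would serve a purpose only if the enzyme still had work to do after reaching the supermix.

HindIII-HF causes trouble when people add intact DNA to QX200 EvaGreen Supermix and expect it to be cut during setup. With about 5 U and 15 minutes at room temperature, genomic DNA stays largely whole. Neighboring repeats then travel into the same droplet, and the copy number is likely to come out low.

Your DNA is cut beforehand, at 37 °C in the enzyme's own buffer, where HindIII-HF works. You are also looking at that very digest on a gel before using it. The repeats will already be on separate fragments when you pipette them, so poor enzyme activity in the supermix has no bearing on their separation. There is no reason to change enzymes or run a second gel on the assembled reaction.

Keep your usual dilution and controls, mix well, and go straight to the droplet generator.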